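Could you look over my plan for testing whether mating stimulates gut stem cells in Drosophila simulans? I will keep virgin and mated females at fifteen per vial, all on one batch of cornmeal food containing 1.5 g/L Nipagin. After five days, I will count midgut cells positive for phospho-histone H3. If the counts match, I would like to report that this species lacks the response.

First house some virgins under those conditions and inspect the food daily for slime. Their vials can grow a microbial film despite preservative, probably because no larvae churn the surface. Microbes stimulate gut divisions, so matching counts could reflect stressed controls.

If film appears, double Nipagin to 3 g/L for both groups, match the solvent, and supply fresh vials every one or two days. That dose rests on practical experience, so check that your species survives and lays normally. Trust a null only with clean surfaces and low virgin counts.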